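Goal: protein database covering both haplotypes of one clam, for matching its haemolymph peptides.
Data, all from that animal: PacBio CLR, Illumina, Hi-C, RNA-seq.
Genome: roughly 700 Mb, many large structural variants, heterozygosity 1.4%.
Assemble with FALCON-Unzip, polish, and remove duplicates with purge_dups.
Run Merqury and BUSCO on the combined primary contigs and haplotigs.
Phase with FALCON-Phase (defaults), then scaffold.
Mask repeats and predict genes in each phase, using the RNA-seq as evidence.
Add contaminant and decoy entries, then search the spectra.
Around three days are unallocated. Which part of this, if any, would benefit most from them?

At 1.4% heterozygosity, with many large structural variants, the two copies of a region will sometimes assemble as separate primary contigs, so purge_dups has real work to do. It can also mistake recent paralogues for alleles, which matters for a clam's expanded immune families. But you run Merqury and BUSCO afterwards on primaries and haplotigs together, so substantial loss there should show.

Polishing can leave CLR indels that break reading frames, or nudge one allele towards the other. Here again you have Illumina reads from the same animal, and Merqury will report both accuracy and missing k-mers. Masking could hide repetitive coding sequence, although ordinary soft masking with RNA-seq evidence limits that. Contaminants and decoys enlarge the search without removing any clam proteins.

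FALCON-Phase does more than assign phase, though. It aligns haplotigs to their primary contigs, filters those placements, cuts the primaries into blocks and builds two new sequences from the pieces. A haplotig that cannot be placed acceptably can be left out, and wherever there is no paired block, both phases receive the primary sequence. Large structural variants make placement harder, and contigs reassigned by purge_dups may also lack the names that link them to a primary. You could therefore get two full-sized phases, each with excellent BUSCO scores, that are identical in places where the animal is not. Your only completeness check comes before this happens, and peptides specific to the lost alleles would simply go unmatched.

Switch errors matter much less, since a peptide usually matches whichever phase its allele lands in. Better scaffolding would likewise add little.

I would give the three days to the FALCON-Phase output. Rerun Merqury on the two phases combined, compare recovery of heterozygous k-mers with the earlier result, and trace any drop to the omitted haplotigs. If recovery holds, proceed as planned. If it falls, predict genes on those haplotigs too and add their distinct proteins to the database before generating decoys. They do not need a chromosomal position to be searchable.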